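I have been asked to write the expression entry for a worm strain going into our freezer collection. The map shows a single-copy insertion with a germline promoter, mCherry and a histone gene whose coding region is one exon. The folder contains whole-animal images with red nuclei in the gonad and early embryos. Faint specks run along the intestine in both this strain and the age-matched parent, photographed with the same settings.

Do I need to pursue those specks? I would worry if the construct carried native introns, since these may switch on a germline transgene in the intestine, possibly through GATA-factor sites. But this histone coding region is a single exon, so it brings no introns along. I can predict from the promoter and untranslated regions as usual.

The images agree with that prediction. The specks also appear in the parent, and a histone fusion should label nuclei. I'll record germline and early embryo signal, note ordinary gut autofluorescence, and freeze the strain.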